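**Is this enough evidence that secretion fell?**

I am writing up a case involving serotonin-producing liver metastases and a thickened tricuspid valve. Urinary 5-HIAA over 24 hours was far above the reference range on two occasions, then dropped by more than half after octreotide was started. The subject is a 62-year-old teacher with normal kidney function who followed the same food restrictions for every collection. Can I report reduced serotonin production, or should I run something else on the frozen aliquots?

Yes, you can report it from the results you have. The setting in which to distrust 5-HIAA is a mouse carrying this sort of tumor, where it may look almost normal while the right valves remodel. An alternative clearance route is the suspected reason, and log(serotonin/creatinine) in 24-hour urine is the suggested readout. Even for mice, reports conflict, and you would need to verify it by trying both markers.

Your subject is human, so 5-HIAA is the major urinary metabolite and the accepted marker. It was also plainly elevated before treatment. The aliquots can stay in the freezer.

Check that total creatinine was similar across collections, so that lost urine cannot explain the fall, and make sure the assay and other medications were unchanged. Then give the daily excretion values, the reference range and the percentage reduction, calculated as 100 × (baseline − follow-up) ÷ baseline. Describe this as a biochemical response. The valve still needs echocardiographic follow-up, because lower secretion does not show that existing damage has reversed.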